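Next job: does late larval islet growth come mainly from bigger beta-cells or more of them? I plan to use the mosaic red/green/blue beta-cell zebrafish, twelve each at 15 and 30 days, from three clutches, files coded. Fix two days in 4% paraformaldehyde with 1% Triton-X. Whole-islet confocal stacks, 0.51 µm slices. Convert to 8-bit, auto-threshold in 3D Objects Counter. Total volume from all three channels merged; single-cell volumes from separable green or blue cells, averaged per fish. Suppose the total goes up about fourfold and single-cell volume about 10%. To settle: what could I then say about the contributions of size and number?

Let's write total beta-cell volume as cell number times mean cell volume. Dividing 4 by 1.1 gives about 3.6 times as many cells. For size to contribute equally, mean cell volume would have to double, which means a 26% increase in diameter against the 3% we measured. We can test our errors against that gap.

First we have the threshold. A beta-cell is roughly 8 to 10 µm across, so it spans about 16 to 20 slices, which is ample sampling. Moving its boundary by 0.25 µm changes its volume by roughly 15 to 20%, so automatic thresholding or 8-bit clipping could create or erase our 10%. To hide a doubling, though, the boundary would need to move inward by about 1 µm at one age only, which we should see in overlays.

Next we have depth and processing. Four times the volume makes the islet only about 1.6 times as thick. Two days is ample for fixative to penetrate tissue roughly 100 µm across, and shrinkage or detergent extraction should be broadly similar at both ages. Any extra dimming deep in older islets would mostly reduce their total volume, making our inferred increase in number conservative.

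Finally, separable green or blue cells may favour those that have not recently divided. Colour itself should be unrelated to size, and the unmeasured cells would have to grow nearly twice as much as the measured ones to overturn the result. That is unlikely and would be visible in the stacks.

We can therefore say that growth between 15 and 30 days comes mainly from more beta-cells, about 3.6-fold more, accounting for over 90% of the increase on a logarithmic scale. Enlargement contributes little, and the 10% is approximate. The number is inferred from volumes, and it does not distinguish division of existing beta-cells from differentiation of new ones.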